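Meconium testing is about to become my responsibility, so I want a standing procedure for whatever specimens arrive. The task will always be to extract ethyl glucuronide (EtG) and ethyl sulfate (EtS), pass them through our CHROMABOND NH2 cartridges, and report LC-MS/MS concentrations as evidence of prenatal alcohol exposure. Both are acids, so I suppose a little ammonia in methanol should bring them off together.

That reasoning serves for clean standards, but with meconium I'd be collecting large interferences too. I need to get the impurities out between the two analytes. With the hexane lipid steps left in place, I'll draw off EtS using ammonia in acetonitrile, relying on the practical observation that EtG and impurities remain on the cartridge. Next comes a discarded wash of 1% formic acid in methanol, which carries impurities away, and then 3% to collect EtG. I'm making that sequence my default, with matrix-matched calibrators for the matrix effects that survive cleanup.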